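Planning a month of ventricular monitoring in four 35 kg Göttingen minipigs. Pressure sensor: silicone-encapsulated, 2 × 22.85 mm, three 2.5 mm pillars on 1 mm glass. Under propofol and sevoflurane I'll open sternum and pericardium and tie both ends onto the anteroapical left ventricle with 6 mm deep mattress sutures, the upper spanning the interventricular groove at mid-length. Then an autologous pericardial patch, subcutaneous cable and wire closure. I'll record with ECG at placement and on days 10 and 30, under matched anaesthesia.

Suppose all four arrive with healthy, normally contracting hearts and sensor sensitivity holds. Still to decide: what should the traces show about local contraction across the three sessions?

I first wonder whether the sensor could rub or tether the wall enough to weaken it. It covers only about 0.5 cm², so I'd expect superficial fibrosis, perhaps a millimetre deep in a wall roughly 8 to 10 mm thick. That could alter coupling, but hardly abolish contraction.

The upper suture worries me much more. The left anterior descending artery runs in the interventricular groove, roughly 2 mm wide and within a few millimetres of the surface. A tied, 6 mm deep mattress suture spanning that groove will probably ligate it. Pigs have few collaterals, and the sensor sits on the territory downstream. Contraction fails within about a minute, necrosis starts within roughly half an hour, and the infarct is largely complete within hours.

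I therefore expect the traces to follow an anteroapical infarct: weak contraction or systolic bulging with ST elevation at placement, absent or paradoxical motion on day 10, and a thinned, noncontracting scar on day 30. Passive bulging could still give sizeable pulses, and some animals may fibrillate during surgery. To monitor healthy contraction, I'd move both sutures onto the free wall, clear of the artery and its diagonals, and confirm distal flow and wall motion before closing.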